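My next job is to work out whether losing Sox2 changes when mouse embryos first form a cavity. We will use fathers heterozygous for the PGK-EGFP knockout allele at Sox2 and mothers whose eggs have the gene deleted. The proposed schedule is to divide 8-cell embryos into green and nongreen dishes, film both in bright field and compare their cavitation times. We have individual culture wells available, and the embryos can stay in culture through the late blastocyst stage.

I should film the embryos individually and assign their groups at the end. In mice, this paternally inherited Sox2 reporter is weak until the blastocyst stage. Splitting at eight cells would put dim knockouts in my control dish and dilute any difference in timing.

I will number the wells, record each cavitation time and read fluorescence at the late blastocyst stage, when ordinary sorting is appropriate. Any embryo that arrests or lags will get a PCR genotype. Calling those embryos controls just because they are dark could hide the very delay I am looking for.

When I share this plan, my benchmate asks, "What keeps it dim, and would a different explanation change your schedule?"

The cause is unresolved. The reporter brightens when normal embryos begin strongly expressing Sox2, so the locus might set the timing. Alternatively, PGK activity might rise independently of the locus, with this cassette and fluorophore taking longer to become detectable. Either way, the signal is weak at eight cells. I will film first and assign groups afterwards.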